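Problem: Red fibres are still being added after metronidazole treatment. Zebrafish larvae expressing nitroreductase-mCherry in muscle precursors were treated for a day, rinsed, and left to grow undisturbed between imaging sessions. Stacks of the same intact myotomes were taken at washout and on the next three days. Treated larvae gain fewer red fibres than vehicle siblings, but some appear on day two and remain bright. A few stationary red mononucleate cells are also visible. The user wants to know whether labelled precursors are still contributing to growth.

Most people would first count the newly red fibres and suspect incomplete ablation, and here that is the right approach.

That reading becomes unsafe when muscle is wounded after ablation. Injured fibres can then turn red within hours and later fade, probably because they take in mCherry from dying cells. Such fibres need not have fused with anything and must be left out of lineage counts. These myotomes, however, were intact throughout. Uptake through injury does not readily explain colour in undamaged fibres, especially colour that arrives late and lasts.

Proceed with the ordinary analysis.

1. Match each myotome to its washout stack, and omit fibres that were already red.
2. Count the fibres that gained lasting label, and express the treated mean as a fraction of the vehicle mean.
3. Count intact mononucleate precursors in both groups, leaving out rapidly moving cells full of debris.

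Report the result as reduced but continuing contribution from labelled precursors. If you need fuller depletion, check the freshness, concentration and duration of the metronidazole treatment, and confirm the loss with an independent precursor reporter.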